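How much does agreement between two antibodies prove? I've been reading about gasdermin D, a protein that can kill cells by forming pores. Infected cells can yield two nearly equal-sized fragments, only one matching the pore-forming form. Different antibodies detect both, so measuring them together exaggerates activation, whichever antibody is used.

I take from this that a second test adds little if it shares the first test's blind spot. Now for my own job.

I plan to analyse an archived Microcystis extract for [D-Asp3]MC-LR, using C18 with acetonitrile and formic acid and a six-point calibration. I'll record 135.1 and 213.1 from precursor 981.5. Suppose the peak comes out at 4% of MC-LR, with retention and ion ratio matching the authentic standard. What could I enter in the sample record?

My two ions could be as undiscriminating as those antibodies, agreeing on a sum that I then assign to one species. The unwanted fragment on the blot corresponds to isomers lacking an Adda backbone methyl. They can accompany MC-LR, elute within 0.05 min of my analyte, and produce both ions. If they made up 1% of MC-LR, the true figure would be nearer 3%. A good gel can resolve the protein doublet, but I can't count on my column to resolve these.

So I could enter only "summed isomers, 4% of MC-LR". To name the variant, I need fragments that show which methyl is absent. I'll quantify on 981.5 → 539.3, qualify on 375.2, and make sure that [Dha7]MC-LR, which shares the quantifier, elutes separately. I'll also watch 553.3, 361.2 and 585.3 for Adda variants under the peak, and report the 539.3 concentration if 375.2 supports it.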